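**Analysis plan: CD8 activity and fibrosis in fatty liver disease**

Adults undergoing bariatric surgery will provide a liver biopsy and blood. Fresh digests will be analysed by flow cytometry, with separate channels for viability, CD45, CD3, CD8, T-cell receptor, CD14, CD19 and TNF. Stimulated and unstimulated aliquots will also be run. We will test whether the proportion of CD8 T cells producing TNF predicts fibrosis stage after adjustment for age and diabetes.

Most analysts would first remove CD14-positive events as monocytes and model the remaining response. However, genuine liver CD8 T cells can carry CD14, and these are particularly strong TNF producers. Losses range from negligible to almost half the cells, so exclusion could reorder patients and distort the association.

We will therefore gate lymphocyte scatter, strict singlets and live, CD45-positive, CD19-negative, CD3-positive, CD8-positive cells before viewing CD14. Its positive fraction, f, will come from fresh, Fc-blocked cells with a fluorescence-minus-one control. Size, CD45 and T-cell receptor intensity will be checked for evidence of doublets, and blood should show very few positives.

The predictor in our ordinal regression will be the total response, fp + (1 − f)q, where p and q are the TNF-positive proportions of the CD14-positive and CD14-negative subsets. We will also report both subsets, unstimulated values and the shortfall that exclusion would cause, f(p − q).

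Because laboratories disagree on this population's abundance, we will tabulate our own f alongside age and processing details before fitting the model.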